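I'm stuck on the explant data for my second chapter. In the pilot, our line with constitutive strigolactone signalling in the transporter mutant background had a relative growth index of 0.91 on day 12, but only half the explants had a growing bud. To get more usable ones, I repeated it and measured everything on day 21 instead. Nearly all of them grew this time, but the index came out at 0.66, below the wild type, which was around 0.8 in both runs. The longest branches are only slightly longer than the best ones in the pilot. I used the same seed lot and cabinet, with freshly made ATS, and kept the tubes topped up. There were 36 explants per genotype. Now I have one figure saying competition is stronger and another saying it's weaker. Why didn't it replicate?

Most likely the runs disagree because day 12 and day 21 capture different stages. In lines like yours, the dominant branch can stop elongating, after which the suppressed bud activates and catches up. The index ignores the order of growth, so it falls even if inhibition was strong. Your leaders being barely longer by day 21 fits this. Wild type probably settled before day 12. The pilot also represented only the earliest half of your explants.

Your existing data can help separate the possibilities:

- If catch-up is responsible, day 21 explants with the longest leaders should also have substantial second branches.
- If excluding slow explants biased the pilot, low indices should cluster among those with shorter leaders, the likely late starters.

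I'd run it once more with 36 per genotype, measuring both buds daily until day 21. Plot top against bottom length for each explant, joining successive days. A diagonal path suggests weak competition, while one that follows an axis and then turns towards the diagonal suggests strong inhibition followed by release. Count these patterns in each genotype, and note whether second buds start only as leaders stop or set seed.

Plot the index over time too. Comparing it before leaders stop is a useful supplement, though not an established correction. Report the percentage of active explants and activation time (when growth exceeds about 2.5 mm/day) separately. Include explants with one bud removed to see whether slow activation and early arrest also occur without a neighbour.

If the same explants give about 0.9 and then 0.66, both figures were right, and the time course replaces them, supporting strong competition followed by catch-up. Only if they don't would I investigate donor stage or medium. Until then, avoid labelling competition stronger or weaker.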